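A hasty reader of a Listeria typing gel would call every isolate with the 1/2b band pattern serotype 1/2b. Some strains of other serotypes have gained or lost marker genes and give identical bands, so that serotype is overcounted.

Similarly, a zebrafish pacemaker reporter also labels the heart's outer covering. In one double mutant, those cells accumulate and imitate extra pacemaker tissue. Both identifiers are less exclusive than familiar specimens suggest.

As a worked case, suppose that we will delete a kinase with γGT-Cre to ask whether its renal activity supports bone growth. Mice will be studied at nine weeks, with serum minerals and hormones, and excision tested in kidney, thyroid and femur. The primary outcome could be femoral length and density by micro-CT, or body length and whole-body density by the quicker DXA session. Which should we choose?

The driver is our identifier, and the tissue panel marks the limit of what we know about it. The second option goes beyond that limit by including vertebrae, where local deletion could imitate renal growth failure.

Choose the femoral outcomes, provided that bone tests negative. γGT-Cre can recombine in the spine without doing so in long bone, and is the probable source of vertebral defects with the one gene examined. If body length or whole-body density is also reported, assay lumbosacral spine separately in several animals, score tails from birth and radiograph for wedging and fusion. Without spinal sampling, state that axial deletion remains unexcluded.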